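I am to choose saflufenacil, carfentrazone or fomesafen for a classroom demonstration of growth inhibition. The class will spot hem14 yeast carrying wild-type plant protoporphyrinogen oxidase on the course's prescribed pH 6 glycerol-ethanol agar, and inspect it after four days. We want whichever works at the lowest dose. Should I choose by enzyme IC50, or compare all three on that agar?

One medium for three chemicals gives me pause, because a common setting undersells whatever works best elsewhere. Saflufenacil is weaker against yeast at pH 6 than at pH 3, probably through poorer uptake, whereas carfentrazone prefers pH 6. Fomesafen may do nothing at either. In a resistance screen, the resulting growth could fool me.

But the class must use this agar. A compound handicapped in my test will be equally handicapped in theirs, so the effect cannot spoil my choice.

Enzyme values could, since plates may need hundreds of times more. I will run twofold dose series on the prescribed agar alone, with ordinary solvent controls, and take whichever stops growth at the lowest concentration.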